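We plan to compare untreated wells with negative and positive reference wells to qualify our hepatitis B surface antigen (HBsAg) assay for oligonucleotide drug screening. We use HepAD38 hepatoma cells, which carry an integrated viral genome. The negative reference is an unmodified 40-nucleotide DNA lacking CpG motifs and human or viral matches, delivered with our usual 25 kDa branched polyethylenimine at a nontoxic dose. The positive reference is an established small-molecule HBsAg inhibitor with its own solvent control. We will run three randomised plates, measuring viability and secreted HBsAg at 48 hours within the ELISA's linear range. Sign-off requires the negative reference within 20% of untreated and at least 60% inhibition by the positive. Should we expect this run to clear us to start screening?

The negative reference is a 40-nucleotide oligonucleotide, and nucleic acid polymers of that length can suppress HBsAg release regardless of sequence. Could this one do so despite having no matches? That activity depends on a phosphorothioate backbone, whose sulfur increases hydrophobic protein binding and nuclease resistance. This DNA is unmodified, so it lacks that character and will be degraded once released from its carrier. But what about the time it spends attached to that carrier? Untreated wells receive neither ingredient, so any activity of the complex counts against the 20% limit. A nontoxic dose tells me that the cells survive, which leaves open whether they secrete antigen normally.

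I could not reason my way from there to a forecast. It took experiments to show that branched polyethylenimine carrying short, ordinary DNA tends to lower secreted HBsAg to around half of untreated, with viability intact. The polymer alone, naked oligonucleotide and plasmid complexes do not share the effect, so a good record in routine transfection offers no assurance. The evidence is limited, and the cause remains unsettled.

So no, I think this run will probably fail on its negative reference. I would switch to another delivery reagent and then qualify the assay. Beforehand, a few wells should establish that the same 40-mer in the new reagent leaves HBsAg near untreated values, and a labelled version should show that it really enters the cells.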